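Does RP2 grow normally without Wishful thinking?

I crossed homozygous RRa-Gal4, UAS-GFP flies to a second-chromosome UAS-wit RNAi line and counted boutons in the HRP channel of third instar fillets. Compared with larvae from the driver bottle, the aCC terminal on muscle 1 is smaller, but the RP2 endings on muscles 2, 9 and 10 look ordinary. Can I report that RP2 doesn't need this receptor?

Not yet, because you may hardly have targeted it. Outcrossing leaves one driver-GFP chromosome, and third instars with one copy generally show only aCC. RP2 becomes visible with two. Open your GFP channel: I would expect the HRP-positive endings on muscles 2, 9 and 10 to be dark. That wouldn't prove Gal4 is absent, particularly earlier in development, but it would undermine your negative result.

Calling the driver chromosome D, build RNAi/RNAi; D/D with double balancers and cross it to D/D. Dissect RNAi/+; D/D larvae, using larval markers to reject any balancer carriers. Confirm loss of Wit in each neuron, then count only boutons traceable to it.

Your driver bottle matches the dosage of that new cross. It doesn't match your existing aCC data, which need a driver-by-wild-type control.

Experience with this dosage effect varies between labs. Check it by staining both knockdown genotypes for GFP and HRP at your usual stage and temperature and recording how often each muscle has a green terminal.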